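This method is for judging by jump dilution whether enzyme inhibitors with mild electrophiles, such as α,β-unsaturated esters, are reversible. Preincubating only until progress curves flatten can greatly underestimate lasting inhibition. With purified human cathepsin L, some peptide-like esters suppress activity within 30 minutes, yet dilution after 1 hour restores anything from a little to most of it. After 12 hours, a few percent at most returns.

These esters probably form a dissociable complex within minutes that takes hours to become an irreversible adduct, although they may instead settle into a tighter, still reversible complex. Falling recovery does not distinguish the two: recovery from a reversible aldehyde inhibitor of cathepsin L also drops to a few percent by 12 hours.

Preincubate for both 1 and 12 hours. One suitable setup for cathepsin L is 100 nM enzyme with 500 nM inhibitor, diluted 100-fold into substrate at about five times Km, such as 20 μM Cbz-Leu-Arg-AMC at pH 5.5 and 25 °C. Calculate recovery as the final steady rate divided by that of an equally aged vehicle control, since cathepsin L alone loses over a third of its activity between these times. Include known reversible and irreversible inhibitors at both times, and look for upward curvature in the product traces, which signals returning activity.

If recovery falls with longer preincubation, or appears where there was none, test the 12-hour sample by prolonged dialysis and mass spectrometry. Call the inhibitor irreversible only if activity stays absent and the adduct persists. One way to examine the adduct is native mass spectrometry after removing free inhibitor, although this measures stability in the gas phase. Look for persistence at high collision energy, since even a reversible aldehyde's adduct can survive at low energy.

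The delay depends on both compound and enzyme. Some closely related esters and vinyl sulfones block cathepsin L recovery completely at both times, and for such compounds the 1-hour assay suffices. Cathepsin B regains from about a third to all of its activity with the same series even after 12 hours. For other enzymes or mild electrophiles, add the long preincubation anyway as a cheap precaution, provided that enzyme and compound survive it. Treat 12 hours as a starting point.

By default, run both preincubations and report each recovery with its time. Call an inhibitor reversible over that period when recovery stays substantial and stable, and leave one with falling recovery unclassified until you have checked it by dialysis and mass spectrometry.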